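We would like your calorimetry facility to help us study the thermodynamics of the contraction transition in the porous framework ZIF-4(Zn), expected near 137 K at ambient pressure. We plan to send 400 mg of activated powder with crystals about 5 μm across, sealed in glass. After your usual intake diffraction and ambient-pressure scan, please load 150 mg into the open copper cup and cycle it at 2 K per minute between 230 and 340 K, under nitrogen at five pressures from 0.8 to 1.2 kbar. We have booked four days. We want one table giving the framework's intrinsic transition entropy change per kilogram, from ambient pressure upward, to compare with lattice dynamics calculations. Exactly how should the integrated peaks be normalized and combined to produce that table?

The usual calculation integrates baseline-subtracted heat flow divided by temperature over time, then divides by dry sample mass. It gives an intrinsic entropy only if the sample's composition stays fixed. In an open cup, however, nitrogen contacts a porous solid.

Narrow apertures might exclude the gas, but ZIF-4 is flexible and can adsorb nitrogen. Slow entry offers little protection. With an assumed diffusivity of 10⁻¹⁴ m²/s, penetration takes roughly (2.5 × 10⁻⁶)²/10⁻¹⁴ ≈ 600 seconds, against 110/2 = 55 minutes per scan. Even tenfold slower entry would load the crystals within the booking.

The gas contribution might still be small. At 200 g per mole of zinc, the framework contains 5 mol/kg. Assuming contraction expels one nitrogen per zinc at 15 kJ/mol, the apparent contribution near 285 K is 5 × 15,000/285 ≈ 260 J/(kg K). For comparison, an empty framework with an assumed contraction of 1.5 × 10⁻⁴ m³/kg, shifting from 137 to 285 K over 1 kbar, would have a Clapeyron entropy of 1.5 × 10⁻⁴ × 10⁸/148 ≈ 100 J/(kg K). Several times less gas exchange would still matter, and retained gas could alter or suppress the contraction. An empty-cup blank corrects neither effect.

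No normalization of these nitrogen peaks can therefore be trusted to give the intrinsic table, and they should not be combined with the ambient value. Substantial interference is very likely, although its size is uncertain.

The four days should instead go to powder sealed, gas-free, in a deformable capsule that transmits pressure while excluding nitrogen. Integrate those peaks as above after subtracting a capsule blank, divide by activated framework mass, and list each pressure separately for heating and cooling. The ambient row should come from a scan through 137 K under helium, since cold nitrogen would also adsorb.

Two precautions apply. Weigh the capsule before and after to detect leakage, and locate the transition at low pressure first, since uneven stress may broaden it and it may fall outside 230–340 K.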